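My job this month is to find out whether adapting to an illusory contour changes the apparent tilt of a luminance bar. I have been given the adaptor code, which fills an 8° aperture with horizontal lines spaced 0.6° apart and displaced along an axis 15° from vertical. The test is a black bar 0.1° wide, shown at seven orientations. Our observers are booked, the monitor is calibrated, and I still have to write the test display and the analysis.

The decision that matters most is what surrounds the bar. Gray would be quickest, but then the lines would disappear just as the contour changed type. A change of background weakens aftereffects even with mean luminance held constant, so I could get nothing and wrongly infer separate mechanisms. Normalizing by a bar-to-bar effect would not rescue me, because that reference alone would enjoy matching backgrounds.

First, I will reuse the adaptor code, preserving line orientation, width, spacing and luminance, plus field luminance and aperture. I will set the displacement to zero, move the unbroken lines midway between the adaptor's line positions, and draw the bar last.

Second, crossings might affect apparent tilt, so I need a variant with a 0.5° empty corridor for the bar. Jittering the line ends by up to 0.3° will stop them forming a new contour.

Third, I need two mismatches at the same mean luminance, namely gray and short vertical lines. The vertical lines get the same total length as the corridor variant, and jittered positions so that gaps cannot betray the tilt.

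Fourth, I will collect unadapted baselines on all four backgrounds and counterbalance the adaptation blocks. I will fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x as bar orientation. Adapted b minus baseline b on the same background gives the aftereffect, free of additive bias from the lines.

Fifth, I will contrast matched with mismatched shifts within observers, expecting even matched transfer to be much smaller than a bar-to-bar reference. A reduced slope a would flag texture making the bar harder to judge.

If time permits, I will cross two backgrounds between adaptor and test. Similarity favors both matching pairs, whereas salience favors a salient adaptor with a faint test.

I will keep the bar black unless I pilot alternatives. For the bar-to-bar reference, background should matter around 0.3 Weber contrast but little near 1.0. The evidence is thin, with no settled mechanism or similarity measure, so my own data must supply the effect size.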